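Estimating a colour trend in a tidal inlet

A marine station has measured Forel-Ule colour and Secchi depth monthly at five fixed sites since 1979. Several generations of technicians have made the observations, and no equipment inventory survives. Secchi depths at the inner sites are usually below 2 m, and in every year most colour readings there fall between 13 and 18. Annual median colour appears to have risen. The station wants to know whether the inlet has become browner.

Historical colour records can show false browning when early observers carried only the Forel set (classes 1-11) and later ones added the Ule set (12-21). The sign is a run of years in which turbid water almost never scores 12 or more. Here, the inner sites commonly score 13 to 18 in every year. The Ule set was therefore in use throughout, and the whole record can be analysed in the ordinary way.

1. Set entries outside 1-21 to missing. Check unusual values against the field sheets, correcting copying errors and retaining plausible extremes.

2. Tabulate visits by site, month and year. Use a consistent group of sites and months, so that extra visits to murky sites or in wet seasons do not create a trend.

3. Calculate the median class for each site and year, and plot it against time. Medians suit these data because the classes are ordered but are not necessarily equal steps of colour.

4. Apply the Mann-Kendall test to each site's series. For every pair of years, score +1 if the later median is higher, -1 if it is lower and 0 if they are equal. The sum is the statistic S, and a positive value indicates movement towards brown. Use the variance corrected for ties, which are frequent with colour classes.

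5. Examine the detrended series for correlation between successive years. If it is present, use a block bootstrap or a version of the test that allows for it, because positive serial correlation makes ordinary p-values too small.

6. Report Kendall's tau, the p-value and the typical classes early and late in the record for all five sites. Present Secchi depth alongside colour to show whether transparency also changed.

A consistent, significant rise can then be reported as browning of the inlet since 1979. Identifying its cause requires other information, such as river flow or dissolved organic carbon measurements.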